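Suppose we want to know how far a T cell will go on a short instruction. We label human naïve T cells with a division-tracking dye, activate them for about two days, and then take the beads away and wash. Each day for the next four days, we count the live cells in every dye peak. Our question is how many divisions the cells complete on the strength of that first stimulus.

You must block the IL-2 they make themselves, but blockade alone lets them die before you can reliably measure the plateau. So replate with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab against CD25, and 31.6 U/mL IL-2. Yes, that exceeds what the antibodies can neutralize, yet with CD25 blocked it supports survival without extending division. Divide the count in generation i by 2^i, calculate mean generation using those weights, and take its maximum over time. These doses come from one laboratory, so confirm that division matches antibodies-only wells while both have enough cells.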